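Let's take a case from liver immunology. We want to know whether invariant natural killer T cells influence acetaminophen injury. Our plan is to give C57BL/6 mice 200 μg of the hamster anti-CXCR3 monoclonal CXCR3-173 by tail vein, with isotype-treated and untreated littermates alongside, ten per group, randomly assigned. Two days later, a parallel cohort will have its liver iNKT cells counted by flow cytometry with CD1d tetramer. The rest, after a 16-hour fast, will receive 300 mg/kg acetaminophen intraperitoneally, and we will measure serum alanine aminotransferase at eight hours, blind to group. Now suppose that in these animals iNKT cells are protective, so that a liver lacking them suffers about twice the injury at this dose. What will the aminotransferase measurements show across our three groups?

The first link runs from injected antibody to loss of iNKT cells. CXCR3-173 is commonly described as a blocking antibody, and blockade alone would probably leave resident iNKT cells in place, since their retention depends largely on adhesion molecules such as LFA-1. However, these cells express abundant CXCR3 and sit inside the sinusoids, exposed to intravenous antibody and next to Kupffer cells that clear coated targets. This clone can deplete CXCR3-rich liver lymphocytes, so substantial loss within two days is likely. The tetramer count tests this independently of CXCR3 masking, and should be expressed as cells per liver.

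The antibody will also reach other CXCR3-bearing cells, particularly liver type 1 innate lymphoid cells, some NK cells and memory T cells. Most B cells and naive T cells should be spared. To erase a twofold effect, the collateral loss or blockade would have to roughly halve the injury. That is unlikely at eight hours, when damage is driven mainly by acetaminophen activation, glutathione depletion and mitochondrial failure, with little contribution from adaptive responses. Smaller contributions remain possible, which limits attribution more than it changes the expected direction.

The enzyme then passes from necrotic hepatocytes into serum. At 300 mg/kg in fasted mice, release is well under way by eight hours, and clearance is too slow to hide a difference. Injury is substantial but generally leaves room for an increase. Activities will probably be in the thousands of units per litre, so sera need dilution into the assay's linear range.

Untreated and isotype-treated mice should therefore show similar, markedly raised aminotransferase, while the anti-CXCR3 group should be higher, approaching twice their level if depletion is near complete. Partial depletion would give a smaller rise, and an unchanged tetramer count would make a null result uninformative about iNKT cells. Assigning the increase specifically to them would need a more selective comparison, such as showing that the antibody has no further effect in iNKT-deficient mice.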